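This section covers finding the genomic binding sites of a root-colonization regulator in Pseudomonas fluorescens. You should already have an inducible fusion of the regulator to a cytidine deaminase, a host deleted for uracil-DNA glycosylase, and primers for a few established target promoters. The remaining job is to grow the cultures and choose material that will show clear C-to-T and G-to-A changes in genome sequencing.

1. Induce three independent cultures at an OD600 near 1.0, and dilute them fivefold into fresh inducer every 12 hours. This permits the replication that fixes edits while limiting competition.

2. Freeze pellets at 12, 24, 36, 48 and 72 hours. Do not rely on the last one. Even with this mild passaging, editing can rise for about a day and then recede at all targets. The suspected reason is that edited cells carry costly mutations and lose ground.

3. Sanger sequence several strong and weak targets from each pellet, and plot each promoter's most edited base against time. The best duration must be measured, because inheritance of an edit does not preserve its share of the population. A general decline need not mean a broken construct.

4. Sequence the peak pellets to about 100-fold coverage. If a time course is impossible, take 24 hours, recognizing that the evidence for this default is narrow.

5. Keep variants common to all three cultures, and subtract those in parent, empty-vector and deaminase-only controls to remove background. Confirm new sites with binding assays, since some candidates will fail.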